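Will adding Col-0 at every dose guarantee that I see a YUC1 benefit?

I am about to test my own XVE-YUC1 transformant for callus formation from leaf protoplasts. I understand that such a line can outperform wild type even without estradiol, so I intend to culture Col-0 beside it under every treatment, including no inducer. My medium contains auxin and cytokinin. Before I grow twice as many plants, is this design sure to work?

It is the right design for finding out whether your line has an advantage, but it cannot guarantee that there is one.

In the known Col-0 case, XVE-YUC1 protoplasts beat wild type without estradiol and at 0.1 µM, but not at 1 or 5 µM. Comparing induced cells only with the line's vehicle wells hides the gain those wells already contain. Matched wild type removes that blind spot whatever causes the gain. Your transformant is a different line, though, so its baseline, best dose and timing need checking.

1. Prepare both genotypes in parallel and plate them at equal density. Repeat with independent preparations.
2. Give each genotype five treatments: untreated, vehicle, and 0.1, 1 and 5 µM estradiol. Keep DMSO at 0.1% in all treated wells.
3. Try induction on day 4 as well as at plating. The day 4 schedule promotes callus more in the known case. It both starts later and shortens exposure, so copy it whole before changing either feature.
4. Score callus on day 14 and compare the genotypes within each treatment. Look at zero estradiol first, because that tells you whether your uninduced line can be called a negative control.
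5. Measure transgene transcript in spare vehicle wells. Use transgene-specific primers, since native YUC1 expression rises during culture and could mask a small leak.

A changed baseline with transcript fits a leak, which you should confirm in an independent line. A changed baseline without transcript suggests another line effect or a leak below detection. Transcript with an unchanged baseline means that the leak has no detectable effect on callus formation there.

Grow the extra plants, and if the uninduced line differs from Col-0, keep Col-0 as your comparator at every dose.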